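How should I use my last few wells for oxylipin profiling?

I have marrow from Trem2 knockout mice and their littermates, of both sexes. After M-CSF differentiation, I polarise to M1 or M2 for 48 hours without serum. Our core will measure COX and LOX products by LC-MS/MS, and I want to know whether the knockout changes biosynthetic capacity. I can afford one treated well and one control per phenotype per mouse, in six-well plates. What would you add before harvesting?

The oxylipins in your supernatant are mostly made after you add the trigger, as fatty acids are freed from membranes and oxidised. A feeble trigger therefore gives a sparse profile even from capable cells, and two genotypes can look alike simply because both are undetectable.

Most people would reach for A23187 (2.5 µM, 15 minutes), but mouse marrow-derived macrophages can respond poorly to it. I would spend your treated well on sterile Staphylococcus aureus-conditioned medium. Expect appreciably more product from COX and from 5-, 12- and 15-LOX. Sustained activation by secreted factors might explain that, although it is unproven, and time alone could contribute.

Get a single ready-made lot if you can. Otherwise, have a biosafety level 2 lab shake a laboratory strain in brain heart infusion at 37 °C for 18 hours, clear it for 10 minutes at 3,400 × g and filter at 0.22 µm.

On the day, swap the medium for 1.5 mL PBS plus 1 mM calcium chloride. Pipette 15 µL of filtrate (1% v/v) into the treated well and 15 µL of uninoculated broth into its partner. Give both 3 hours at 37 °C, alongside a cell-free well containing filtrate. Quench the supernatants in 3 mL ice-cold methanol spiked with deuterated standards, and check that the cells survived. Keep the tubes at −20 °C for longer than 2 hours, then spin, acidify and run the C18 extraction.

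Labs have had mixed luck with this and the evidence is slim, so test your first plate. For each class, divide the treated amount per milligram of protein by the control equivalent. Little induction or obvious cell loss means you should adjust dose and time.

Compare genotypes within each sex, as females can yield severalfold more. Also, don't count on abundant 12/15-LOX products in M2 wells, because IL-4 may leave Alox12 and Alox15 undetectable.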